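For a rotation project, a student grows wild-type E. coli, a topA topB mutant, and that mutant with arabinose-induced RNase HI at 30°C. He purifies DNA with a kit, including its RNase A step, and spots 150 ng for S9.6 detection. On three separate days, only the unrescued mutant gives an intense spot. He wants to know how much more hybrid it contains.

The only nuclease added during preparation was RNase A, which can spare double-stranded RNA.

**1. Why does that matter?**

S9.6 detects this RNA too, so it alone could produce the intense spot.

**2. Doesn't the arabinose result prove hybrids?**

No. The contaminant can also peak in the mutant and diminish with extra RNase HI.

**3. What should he measure?**

He should halve every preparation, treat both halves with RNase III, and include RNase H in one. Only the intensity lost through adding RNase H counts toward his semiquantitative comparison.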